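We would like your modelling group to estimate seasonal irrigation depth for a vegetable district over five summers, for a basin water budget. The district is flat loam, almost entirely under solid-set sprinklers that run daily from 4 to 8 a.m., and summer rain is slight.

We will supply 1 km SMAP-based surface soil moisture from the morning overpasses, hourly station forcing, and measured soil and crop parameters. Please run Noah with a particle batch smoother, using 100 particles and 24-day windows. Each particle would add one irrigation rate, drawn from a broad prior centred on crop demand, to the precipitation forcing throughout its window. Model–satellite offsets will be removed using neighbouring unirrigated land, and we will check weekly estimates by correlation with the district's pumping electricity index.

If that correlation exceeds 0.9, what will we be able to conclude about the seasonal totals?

SMAP's morning pass comes at about 6 a.m., two hours into your sprinkler run. The satellite will therefore see soil and leaves while they are being wetted, whereas each particle, as specified, receives a thin drizzle around the clock.

If I take 6 mm a day as an illustration, the real fields have received 3 mm in the two hours before the overpass, and the model only 0.5 mm. That fresh water sits near the surface, where it strongly affects the retrieval, while Noah usually averages over a 10 cm top layer. The smoother's only way to match a wetter surface is to favour a higher rate, which it then applies for all 24 hours. The excess can leave as modelled drainage or evaporation with little penalty. I therefore expect totals to run high, although I am only moderately sure of the direction, because water on leaves also disturbs the retrieval.

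The unirrigated neighbours cannot correct this, since they have no sprinklers running at overpass. Other worries seem smaller to me. Slight rain leaves little to confuse with irrigation, flat loam limits runoff, and near-complete sprinkler coverage reduces mixing with dry land away from the district's edges. A hundred particles should also be enough for one unknown per window.

Would the electricity check catch the error? I doubt it, because the timing mismatch recurs daily, and correlation ignores a consistent scale factor or offset. Estimates that were all twice the truth would score just as well as correct ones. Pumping and your prior also both follow crop demand, so the correlation might exceed 0.9 without the satellite contributing anything, especially as 24-day rates mostly capture the seasonal curve.

You could thus conclude that we track the seasonal rise and fall of pumping, but I am sure that this alone would not establish the depths.

I would run the smoother with each particle's water applied from 4 to 8 a.m., comparing model and satellite at the actual overpass time. Because shallow wetting and wet leaves could still bias that version, I would check its depths against at least one season of metered volumes from representative pumps before the totals enter your basin budget.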